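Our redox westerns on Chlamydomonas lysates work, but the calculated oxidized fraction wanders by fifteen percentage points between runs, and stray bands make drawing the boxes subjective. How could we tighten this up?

My best bet is that thiols are oxidizing or exchanging during harvest and lysis, with the stray bands adding measurement error. I'm assuming you use an alkylation shift assay.

To find out, split one culture into three independent preps, run each on two gels, and have two people quantify them blind. Differences between preps point to chemistry, between gels to blotting, and between people to the boxes. If everything agrees, look at the cultures.

- Quench before spinning. Add TCA directly to the culture to 10%, under the experimental light, because a dense, dark pellet changes redox state quickly. Leave it on ice for 30 minutes, pellet, and wash twice with cold acetone.
- Drive labeling to completion. Dissolve the pellet fully in 2% SDS and 100 mM Tris, pH 7.5, with fresh 10 to 15 mM AMS for an hour in the dark. Check the pH, since leftover acid stalls maleimides and makes reduced protein look oxidized.
- Identify the real bands. Run DTT-reduced and diamide-oxidized controls, precipitated and washed before labeling, plus a knockout if available. Incomplete shifting of the reduced control reveals a labeling problem. If a stray band sits at 50 to 55 kDa, check whether it matches the Rubisco large subunit on a Ponceau stain before counting it, even if it vanishes with reductant. Rubisco can give more background in unreduced leaf extracts and may do so in algae too. For stray bands, try more dilute primary, preadsorption against a blot of knockout extract, or affinity purification.
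- Fix the measurement rule. Use lane profiles with the same baseline method and windows set from those controls, then calculate oxidized/(oxidized + reduced) within each lane. Check a twofold dilution series, because saturation pulls the fraction toward 50%.
- Standardize the cultures. Match density, light, aeration and time in the light cycle, and don't let flasks stand before sampling.

Put an aliquot of one large labeled prep on every gel so you can see drift. If you use PEG-maleimide, the shifted form may transfer or bind antibody poorly, so try AMS or keep wet transfer conditions fixed. If a stray band still overlaps, change the gel percentage or move to a tagged version of the protein.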